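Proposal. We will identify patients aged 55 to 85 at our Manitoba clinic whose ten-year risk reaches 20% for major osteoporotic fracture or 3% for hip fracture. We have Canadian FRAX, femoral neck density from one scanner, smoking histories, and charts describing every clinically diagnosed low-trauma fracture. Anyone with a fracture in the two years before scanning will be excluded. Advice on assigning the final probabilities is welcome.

Review. Your charts distinguish things that the calculator will merge, since it asks only whether a prior fracture occurred. When unlike groups share one figure, the unremarkable members pull down the estimate for the exceptional ones. Cell biologists meet this when counting holes that cells digest in gelatin. Distant holes, probably made by released enzyme, can increase far more than those beneath cells, and a combined count mutes that increase.

Here a patient with one broken wrist gets the same entry as one with three fractures. Canadian FRAX runs low after vertebral or multiple fractures, even old ones and even with density included, so you would miss patients who belong above your thresholds.

Count distinct fractures, omitting skull, neck, hands, ankles and feet, and run FRAX with "yes" for anyone who qualifies. Then apply the empirical corrections. Two or more fractures require 1.3 times the major fracture probability and 1.7 times the hip probability. One clinical vertebral fracture requires only the 1.3. Any other single fracture, including a hip, stays unadjusted. Classify patients afterwards, because with multiple fractures 17% and 2.0% become 22.1% and 3.4%.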